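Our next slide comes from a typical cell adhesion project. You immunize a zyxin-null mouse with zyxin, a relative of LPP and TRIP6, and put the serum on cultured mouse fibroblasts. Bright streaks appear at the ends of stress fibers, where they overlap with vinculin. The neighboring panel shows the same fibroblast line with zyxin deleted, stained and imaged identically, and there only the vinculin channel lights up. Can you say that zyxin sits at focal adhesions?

An image like this adds up everything the serum binds. Even a knockout mouse can make antibodies against relatives it still expresses, so in cells with little zyxin and plenty of LPP, convincing streaks could belong to LPP. That would ordinarily send us off to measure each family member in these cells. But look at the neighboring panel. Deleting zyxin alone removed the staining, and a signal from its relatives would have stayed. So go ahead, measure the overlap with vinculin, and report zyxin at focal adhesions in these fibroblasts.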